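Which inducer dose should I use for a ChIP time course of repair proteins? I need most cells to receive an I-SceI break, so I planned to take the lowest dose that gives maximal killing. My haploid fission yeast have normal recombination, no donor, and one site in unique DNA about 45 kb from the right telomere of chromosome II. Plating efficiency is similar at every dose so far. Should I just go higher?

Flat curves like yours can arise when cells are cut efficiently and then heal. They lose the dispensable tip and degrade inward, sometimes roughly 20 kb, to a repeat that recombines with another chromosome end. The target disappears, so more inducer cannot kill them, and survival says little about cutting. Choose your dose by quantitative PCR across the site during the first hours, normalized to an uncut locus and compared with uninduced cells. If you want to calibrate by killing, move the site somewhere internal, such as lys1, and do the ChIP there too.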